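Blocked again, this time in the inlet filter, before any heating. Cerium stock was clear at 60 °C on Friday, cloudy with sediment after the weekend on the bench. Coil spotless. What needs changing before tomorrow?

Make fresh stock tomorrow and keep it warm all the way to the reactor. Most likely, the cerium precursor was soluble at 60 °C but came out on cooling, and the filter caught it. The clean coil gives you no reason to change the reaction settings.

Today, stir a sample of the old stock, including sediment, at 60 °C for 20 to 30 minutes. If it clears, the problem is solubility. If it stays cloudy, suspect hydrolysis or oxidation from moisture and air, especially if it has yellowed, and discard it. Don't just filter it and run, because the cerium concentration will be unknown.

For the next run:

1. Replace the inlet filter and flush the line and pump head with warm reaction solvent, with the coil disconnected. Check delivery by weighing a timed collection, since fine solids can stop the check valves seating.
2. Prepare only a day's stock, dissolve it fully at 60 °C and filter it warm. If the old sample would not clear, also use dry solvent and a nitrogen blanket for an organic feed, or check the pH of an aqueous one.
3. Stir the reservoir at about 60 °C, covered but vented, and keep the feed line short and insulated or heat traced. Check the pump's temperature limit, then prime with warm solvent, because a cold pump head is the next place it will crystallise.
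4. Leave a few millilitres of fresh stock on the bench while you set up. If it clouds within an hour, even short unheated sections are a risk.
5. Finish with a warm solvent flush so that no stock cools in the pump overnight.

If you cannot keep the feed path warm, try half the concentration and confirm that it stays clear at room temperature, ideally by making a vial tonight. Scale the other reagents to match and check the particle size, which may shift with dilution.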